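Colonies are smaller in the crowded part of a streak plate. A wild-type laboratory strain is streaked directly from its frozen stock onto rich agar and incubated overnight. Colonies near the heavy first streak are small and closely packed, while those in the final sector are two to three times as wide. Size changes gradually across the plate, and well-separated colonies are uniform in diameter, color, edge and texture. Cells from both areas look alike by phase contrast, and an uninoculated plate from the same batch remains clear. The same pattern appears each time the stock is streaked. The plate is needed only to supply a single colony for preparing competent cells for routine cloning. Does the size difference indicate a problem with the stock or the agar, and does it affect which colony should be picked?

No, this is normal growth on a streak plate, and it points to no problem with either the stock or the agar. Any typical, well-isolated colony from the final sector is suitable.

Closely packed colonies compete for nutrients diffusing through the same patch of agar and share their waste products, so they stop expanding sooner. Isolated colonies draw on a larger area and can easily become two or three times as wide. The gradual change with crowding and the uniformity of the separated colonies are exactly what this predicts. A mixed stock would instead tend to give different colony types side by side at similar spacing.

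No further checks are needed, and the preparation can go ahead. Assuming a standard E. coli strain and chemical transformation, a usual sequence is as follows.

1. Pick one colony a few millimeters clear of its neighbors, preferably while the plate is fresh. Isolation matters because it makes descent from a single cell likely.

2. Inoculate 5 mL of LB without antibiotic and shake overnight at 37°C.

3. Dilute 1:100 into 50 to 100 mL of fresh medium and grow to an OD600 of about 0.4, usually two to three hours.

4. Chill on ice for 15 minutes, pellet at about 3,000 × g for 10 minutes at 4°C, and gently resuspend in half the culture volume of ice-cold 100 mM calcium chloride.

5. After 30 minutes on ice, pellet again and resuspend in one twenty-fifth of the original volume of the same solution containing 15% glycerol. Freeze 50 to 100 µL aliquots at −80°C.

Competence depends mainly on harvesting in early exponential growth and keeping the cells cold afterward, so it helps to chill the tubes, solutions and rotor in advance.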